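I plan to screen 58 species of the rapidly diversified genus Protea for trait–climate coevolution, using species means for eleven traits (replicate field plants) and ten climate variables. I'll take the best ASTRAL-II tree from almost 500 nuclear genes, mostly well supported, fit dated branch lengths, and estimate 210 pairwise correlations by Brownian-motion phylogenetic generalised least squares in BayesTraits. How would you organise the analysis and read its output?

Phylogenetic least squares uses the tree to describe how much history each pair of species shares. In a rapid radiation it is natural to wonder whether another tree-building method would change the correlations. That would require moving species across substantial lengths of shared history. Methods usually disagree at very short internal branches, and rearranging those barely alters the expected covariance. With almost 500 genes and mostly good support, your dated ASTRAL tree is a sound basis. An alternative might nudge a borderline result across a threshold, but is unlikely to change the strong associations.

The structure of the screen matters more for interpretation. Your 210 pairs comprise 110 trait–climate, 55 trait–trait and 45 climate–climate comparisons. Only the first set directly addresses your question, while the others show which variables carry overlapping information. With 58 species, a correlation of roughly 0.26 reaches nominal significance, and about five or six of the 110 would do so by chance if none were real.

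I would log-transform skewed variables, standardise them, and fit each pair with its correlation free and then fixed at zero. Use consistent priors, confirm that replicate chains agree, and inspect the contrasts for single species driving a fit. Estimate marginal likelihoods by stepping stones and report twice their log difference alongside each correlation and its credible interval. Values above 2, 5 and 10 conventionally indicate positive, strong and very strong support.

Proceed on the single dated tree and present the three sets as separate heat maps. Base your conclusions on strongly supported trait–climate associations, counting those with closely correlated climate variables as one pattern and treating marginal ones as leads. A supported correlation means that the trait and climatic niche have tended to change together along lineages, which is consistent with adaptation but does not establish its cause.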